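When a protein's signal vanishes from a mass spectrometry screen, a hasty reader blames the test compounds. Yet hydroxylamine, added earlier to destroy leftover reagent, comes along with those crude compounds and can itself erase the signal of some proteins, possibly by destabilising them.

Likewise, poor digestion of concentrated blood plasma by the protease Alcalase looks like inhibition by the protein. It comes from unidentified small solutes in the plasma, which dialysis removes. Each time, an effect of the accompanying material gets credited to the substance under study.

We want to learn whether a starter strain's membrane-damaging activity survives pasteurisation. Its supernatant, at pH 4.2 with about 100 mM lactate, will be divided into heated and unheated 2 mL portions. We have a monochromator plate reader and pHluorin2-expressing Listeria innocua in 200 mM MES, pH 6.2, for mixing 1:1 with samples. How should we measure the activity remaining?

Both portions will bring unpurified broth into contact with the reporter. Its lactic acid, like the hydroxylamine or plasma solutes, is incidental to the question, and it survives heating. If it governs the readings, the portions could look alike whatever happens to the active compound, and we might wrongly declare that compound stable.

The comparisons supply no mechanism, and none is established here. What is known is that such acidic, lactate-rich samples can dim pHluorin2 and remove both excitation peaks despite the MES. The 400/480 nm ratio may then be falsely normal or falsely low.

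After heating and cooling, adjust both portions to pH 6.2 with NaOH, which avoids the losses that dialysis could cause. Incubate with cells for 30 minutes, including medium and 10 µg/mL nisin controls. Measure 520 nm emission at excitations of 400, 440 and 480 nm. Compare ratios only where the middle reading falls below the mean of the outer two, and retest other wells after checking their pH.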